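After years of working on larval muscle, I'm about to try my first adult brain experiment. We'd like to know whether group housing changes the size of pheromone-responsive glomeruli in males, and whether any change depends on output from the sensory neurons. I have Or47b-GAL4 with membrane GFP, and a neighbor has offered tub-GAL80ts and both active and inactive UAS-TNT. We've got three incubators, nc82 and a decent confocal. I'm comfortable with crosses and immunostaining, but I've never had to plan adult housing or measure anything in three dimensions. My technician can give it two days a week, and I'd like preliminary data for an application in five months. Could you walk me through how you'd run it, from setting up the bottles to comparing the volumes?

I'd compare isolated and grouped males with active or inactive TNT, piloting first because TNT can damage olfactory axons and mimic shrinkage, especially in young adults or with warmer induction.

- In months one and two, combine GAL80ts with your driver, cross to both TNTs, and rear at 17°C. Age males singly there for eight days. Check antennal cell counts and axon continuity after three, four and five days at 27.5°C. These are starting values, so choose the mildest healthy condition that blocks projection neuron responses.
- In month three, house similarly aged males singly or in twenties during that induction, humidified, flipping twice weekly. Aim for 15 brains per condition across three batches and several vials. The wait could miss early plasticity, so also compare toxin-free males grouped or isolated from emergence.
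- In month four, stain with nc82, mount with spacers, and take 1 µm stacks. Outline VA1v blind in Fiji using nc82, since GFP depends on induction, plus a control glomerulus.

Test the housing by toxin interaction, accounting for vial and batch.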